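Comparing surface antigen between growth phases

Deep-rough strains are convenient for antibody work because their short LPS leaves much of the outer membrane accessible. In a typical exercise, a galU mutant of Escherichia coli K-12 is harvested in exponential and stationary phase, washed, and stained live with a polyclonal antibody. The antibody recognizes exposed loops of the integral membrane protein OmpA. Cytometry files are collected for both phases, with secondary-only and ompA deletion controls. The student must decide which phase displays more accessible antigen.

Rejecting these readings as underestimates merely because the strain is deep-rough would be a mistake. That concern applies to loose, amino-bearing capsule, which probably escapes during washing unless dilute formalin has first secured it. OmpA spans the outer membrane and stays there through ordinary washes, so live staining is appropriate. Subtract the matching secondary-only mean fluorescence from each stained mean, verify that the deletion strain lies near background, and compare the phases across independent cultures. Report the outcome as antibody-accessible OmpA per cell.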